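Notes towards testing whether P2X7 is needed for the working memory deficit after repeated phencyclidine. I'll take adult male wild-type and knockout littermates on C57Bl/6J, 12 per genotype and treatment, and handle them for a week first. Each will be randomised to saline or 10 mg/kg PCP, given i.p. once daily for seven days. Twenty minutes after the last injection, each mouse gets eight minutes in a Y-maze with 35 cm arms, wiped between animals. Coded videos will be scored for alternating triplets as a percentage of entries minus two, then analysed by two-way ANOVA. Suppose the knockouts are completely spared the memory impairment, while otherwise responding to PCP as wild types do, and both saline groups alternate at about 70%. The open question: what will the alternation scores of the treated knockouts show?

Spontaneous alternation was developed in rodents that walk normally and explore by choice. It reflects memory only if coordination, attraction to novelty and turning habits are intact. Lasting locomotor changes from repeated PCP could disturb this, but the percentage score accommodates moderate differences in entries, so they are a minor concern.

The timing matters much more. Twenty minutes after 10 mg/kg, mice are near the height of acute intoxication, with hyperactivity, stereotypy, circling and some ataxia, which a week of dosing is unlikely to abolish. The knockouts share all these responses. Their arm choices will therefore be driven substantially by motor disturbance, however good their memory. Erratic running and repeated returns lower alternation, while persistent turning in one direction can inflate it.

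The treated knockouts will most likely score below the 70% of saline controls, roughly towards the 50% chance level, with wide scatter and considerable overlap with treated wild types. The ANOVA would then show a PCP effect with little interaction, wrongly suggesting that P2X7 is dispensable. Testing should follow a washout of several days to a week, after confirming that entries, turning bias and coordination have normalized and that wild types retain a deficit. Spared knockouts should then score near 70%.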